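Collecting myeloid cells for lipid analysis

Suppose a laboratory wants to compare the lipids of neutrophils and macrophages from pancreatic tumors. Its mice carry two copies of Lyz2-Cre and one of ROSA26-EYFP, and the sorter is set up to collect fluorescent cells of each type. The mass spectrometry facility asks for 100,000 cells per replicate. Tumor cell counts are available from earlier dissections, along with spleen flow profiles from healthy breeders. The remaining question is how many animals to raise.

The answer depends heavily on the fraction of cells labeled inside the tumor. Borrowing the healthy spleen value, about 60–80% for neutrophils, can overstate yield three- to fourfold, because labeling varies with location. Two copies of Cre do not guarantee protection.

For mammary tumors, reasonable starting fractions are 0.2 for neutrophils and 0.5 for monocytes, macrophages and CD11b+ dendritic cells. That guidance rests on one model and one reporter, and laboratories differ in what they find. A pancreatic tumor needs its own values, obtained as follows.

1. Run a pilot for each genotype at the intended endpoint. Identify each population by surface markers, then measure its EYFP-positive fraction against a Cre-negative tumor-bearing control.
2. Examine blood and lung from the same mice. Lung neutrophils may be better labeled than tumor neutrophils, and almost uniformly positive alveolar macrophages show that the driver and reporter work.
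3. Calculate yield per mouse as live target cells × labeled fraction × sort recovery.
4. Divide the cells required by that yield and round up. With 100,000 live neutrophils and a recovery of 0.6, a fraction of 0.2 would give 12,000 cells and require nine mice per replicate. Assuming 0.7 would suggest only three.
5. Sort positive and negative cells and test their DNA for recombination. The cause of low labeling is unknown, and this distinguishes unrecombined cells from recombined cells that fluoresce weakly. Test any experimental floxed allele separately.

Finally, consider whether fluorescence should define the sample at all. A labeled minority may have unrepresentative lipids, so a profile of all tumor neutrophils calls for sorting by surface markers alone. If a conditional mutant is added, compare reporter-positive cells from animals matched for Cre and reporter copy number. Should a poorly labeled population change in abundance, use depletion or adoptive transfer to test for an indirect effect of better-targeted cells.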